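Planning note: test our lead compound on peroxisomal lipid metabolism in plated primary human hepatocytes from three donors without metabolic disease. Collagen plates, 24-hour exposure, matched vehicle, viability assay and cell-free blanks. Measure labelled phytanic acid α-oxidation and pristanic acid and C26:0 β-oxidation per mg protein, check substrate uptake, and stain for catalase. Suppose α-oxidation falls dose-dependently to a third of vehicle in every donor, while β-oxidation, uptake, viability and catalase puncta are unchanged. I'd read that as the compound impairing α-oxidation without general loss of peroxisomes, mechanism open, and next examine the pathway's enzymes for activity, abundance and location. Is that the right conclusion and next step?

A fall to a third of vehicle, graded with dose and repeated in three donors, is unlikely to be noise or a peculiarity of one liver. For the reading to be wrong with every control intact, something would have to lower the phytanic acid signal while sparing two other substrates handled by the same organelle.

General toxicity fits poorly, since viability is unchanged, rates are expressed per mg protein, and failing cells would hardly preserve β-oxidation. Reduced delivery of phytanic acid is addressed by the uptake measurement, and chemical breakdown of the label by the cell-free blanks. Plated hepatocytes do lose differentiated functions, but matched vehicle wells share that drift over the same 24 hours.

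Catalase puncta alone would be limited evidence of healthy peroxisomes, because previously imported catalase can persist after function declines. Here, however, they are accompanied by normal oxidation of C26:0 and pristanic acid. Pristanic acid is particularly informative because it is the product of phytanic acid α-oxidation. Its normal handling places the defect upstream of branched-chain β-oxidation and argues strongly against general organelle loss.

The likeliest remaining surprise is that the compound never binds a pathway enzyme. It might restrict the iron or 2-oxoglutarate needed by phytanoyl-CoA hydroxylase, limit the thiamine pyrophosphate needed by the lyase, or disturb import of the hydroxylase, which uses a different targeting signal from catalase. Each would undermine a claim of direct inhibition, but each is still an impairment of α-oxidation, and the proposed conclusion leaves mechanism open.

Nor would those possibilities waste the follow-up. Reduced abundance would point towards synthesis or turnover, altered location towards import, and reduced activity at normal abundance towards inactivation. Normal results on all three would direct attention to cofactor supply, substrate access or reversible inhibition lost on dilution. Every outcome narrows the search.

The supposed results therefore support impaired α-oxidation without general loss of peroxisomes under these conditions, and examining the enzymes for activity, abundance and location is the right next step.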